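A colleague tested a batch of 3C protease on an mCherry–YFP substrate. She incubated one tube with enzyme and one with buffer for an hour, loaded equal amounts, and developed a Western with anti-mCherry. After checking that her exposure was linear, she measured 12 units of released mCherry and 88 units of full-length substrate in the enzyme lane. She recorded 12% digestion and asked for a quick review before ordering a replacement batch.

Her densitometry is careful, but it does not yet show that the enzyme is weak. Dividing product by total assumes that both species give the same signal per molecule. Released mCherry can be so under-detected that a digest more than half complete looks like hers, even at a linear exposure.

She can begin with the image she has. One minus the ratio of full-length signal in the enzyme lane to that in the buffer lane estimates digestion from a single species. This is noisy at low cleavage and includes nonspecific degradation, but a loss far exceeding 12 units would suggest missing product signal.

The most useful next step is to blot both tubes with anti-GFP and recalculate from the YFP side. She should confirm that answer in solution, placing the digest's FRET between undigested and completely digested controls.

The bias has not been characterized widely, so she should not apply a borrowed multiplier. For now, her record should read, "Product is 12% of mCherry signal, and digestion may be far greater." The order can wait.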